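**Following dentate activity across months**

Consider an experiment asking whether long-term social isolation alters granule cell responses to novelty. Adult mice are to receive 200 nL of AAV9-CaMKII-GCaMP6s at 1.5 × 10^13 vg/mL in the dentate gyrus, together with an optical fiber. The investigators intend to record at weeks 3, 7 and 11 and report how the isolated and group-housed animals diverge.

This dose causes generalized seizures and some deaths, so group differences would not reflect isolation alone. Without optical implants, GCaMP6f or fiftyfold-diluted GCaMP6s nearly eliminates the seizures. A report can safely say that the indicator was chosen to reduce seizure risk, but calling fiber-bearing mice seizure-free on that basis goes too far. With a fiber, seizures can emerge by weeks 2–4. The investigators should adopt GCaMP6f, verify signal quality, and record 24–48 hours of video, EEG and EMG weekly in their first animals, from week 2 through at least week 10.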